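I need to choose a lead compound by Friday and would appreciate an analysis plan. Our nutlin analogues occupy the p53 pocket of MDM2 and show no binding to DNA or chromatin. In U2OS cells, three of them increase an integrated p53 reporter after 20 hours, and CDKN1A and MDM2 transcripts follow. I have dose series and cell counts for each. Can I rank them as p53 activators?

Yes, you can. Matching reporter and transcript signals can mislead when a compound intercalates and loosens nucleosomes, because both may then rise without p53. Reports of that effect are mixed, so check it in knockout cells should you ever pursue an intercalating series. Your analogues bind neither DNA nor chromatin, which removes that concern.

Correct luminescence for cell number, divide by the vehicle value and fit the dose curves. Compare half-maximal concentrations and maximal responses, then choose a potent analogue whose target transcripts rise over the same dose range.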